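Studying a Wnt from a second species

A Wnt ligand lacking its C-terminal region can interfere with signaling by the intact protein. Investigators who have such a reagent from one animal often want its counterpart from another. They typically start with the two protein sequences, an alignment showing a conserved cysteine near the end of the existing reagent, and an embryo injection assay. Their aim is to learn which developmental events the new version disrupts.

Choose the endpoint experimentally, because the best cut can differ between orthologs. Ending 12 residues before the traditional position strengthens human WNT11 as an inhibitor but weakens frog Wnt11b. Evidence beyond this pair is lacking.

Build the aligned truncation, one about 12 residues shorter, and any affordable neighbors, without added terminal residues. Inject equal mRNA doses into siblings, including full-length ligand and the established inhibitor. Select a construct that accumulates well on western blots and gives an inhibition-specific phenotype. For Wnt11, inhibition increases absent pitx2c expression, whereas overactivation mainly gives bilateral expression.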